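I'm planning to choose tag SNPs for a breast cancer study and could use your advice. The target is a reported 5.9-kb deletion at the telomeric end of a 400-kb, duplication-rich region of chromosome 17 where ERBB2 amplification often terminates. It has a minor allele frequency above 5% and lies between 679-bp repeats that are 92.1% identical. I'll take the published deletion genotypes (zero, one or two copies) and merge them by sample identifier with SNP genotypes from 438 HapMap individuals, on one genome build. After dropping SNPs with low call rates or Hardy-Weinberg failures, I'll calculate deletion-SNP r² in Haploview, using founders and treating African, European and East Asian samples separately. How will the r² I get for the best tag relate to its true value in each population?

I first ask whether the deletion and SNP assays describe the same locus. In duplicated sequence, dosage calls could include a paralogue, and that error would generally lower r² without cancelling. But the stated repeats are short flanks differing at about 54 positions, and they don't imply that the 5.9-kb interior is duplicated. Discrete zero, one and two copy calls also fit a single biallelic locus. I see little reason to expect substantial miscalling, and Mendelian consistency in the trios offers an easy check.

Could the deletion have recurred on different haplotypes? At 92.1% identity, these repeats are poor recombination substrates. Besides, recurrence would lower the true r², which the analysis would correctly report.

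Choosing the highest of many estimates adds some optimism. I would roughly expect a few hundredths for a strong tag, with more uncertainty near 5% frequency, where a population may supply only ten or so deletion chromosomes.

With the same individuals, one build, founders only and ancestries separated, I expect your best-tag r² to approximate its true value in each population, with a slight upward selection bias. Code the deletion as a biallelic marker and choose tags separately for each population, since the best SNP may differ.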